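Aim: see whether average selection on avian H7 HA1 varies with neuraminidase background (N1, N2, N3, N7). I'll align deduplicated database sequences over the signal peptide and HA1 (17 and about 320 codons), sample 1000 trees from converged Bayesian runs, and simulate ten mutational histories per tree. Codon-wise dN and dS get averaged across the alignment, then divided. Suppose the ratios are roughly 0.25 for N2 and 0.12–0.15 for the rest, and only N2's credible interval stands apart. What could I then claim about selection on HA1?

Let's put the sizes side by side. We have a gap of about 0.10–0.13 to explain, and the signal peptide supplies 17 of 337 codons, or 5%. With comparable synonymous rates, its dN/dS would have to be roughly 2–2.5 higher in N2 alone to create that gap. Even a generous difference of 0.5 moves our average by only 0.025, so it is an unlikely explanation. Because we average before dividing, individual codons with almost no synonymous change won't inflate the ratio either.

Next, we can ask what else travels with N2. Archived H7N2 includes many closely sampled poultry viruses, and host adaptation or mildly harmful variants not yet purged could plausibly give a twofold difference. For scale, just 15 codons moving from 0.13 to about 3 would do it, as would a slight relaxation across the protein. Our average can't separate those possibilities.

So we can claim that HA1 is predominantly under purifying selection in all four backgrounds, with average dN/dS roughly twice as high in the sampled N2 viruses and no resolved differences among the others. We should present that as an association, since showing positive selection or an effect of neuraminidase itself would need site-level and host-matched analyses.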